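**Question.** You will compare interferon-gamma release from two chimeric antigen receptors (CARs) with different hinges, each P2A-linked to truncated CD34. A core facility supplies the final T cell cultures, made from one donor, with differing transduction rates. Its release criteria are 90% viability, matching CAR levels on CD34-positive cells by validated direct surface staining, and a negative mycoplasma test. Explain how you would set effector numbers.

**Model answer.** Donor differences cannot confound the comparison, because both cultures come from one person.

Counting by CD34 means relying on a proxy, and proxies exaggerate success when a further step fails unobserved. A linked marker can stain well while one construct's CAR is nearly absent, for unknown reasons, making an expression failure resemble a hinge effect. This requires marker and receptor to part company. Here, any culture released has had its receptor measured directly, with equal surface levels on marker-positive cells. CD34 is therefore a sound count, and a CD3ζ blot is unnecessary.

I would measure each CD34-positive fraction and dilute the higher to match the lower with the donor's untransduced cells. I would then calculate effector-to-target ratios from CD34-positive counts and plate equal numbers against the same targets.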